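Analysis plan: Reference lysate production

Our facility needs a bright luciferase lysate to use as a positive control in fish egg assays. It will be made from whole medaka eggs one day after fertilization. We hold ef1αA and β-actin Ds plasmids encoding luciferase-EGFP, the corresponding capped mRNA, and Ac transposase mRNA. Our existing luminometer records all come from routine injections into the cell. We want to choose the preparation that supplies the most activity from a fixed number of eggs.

Construct and injection site will be evaluated jointly. Existing records cannot settle the choice, because these constructs roughly tie in cytoplasm, whereas ef1αA alone rises substantially in yolk. Whole-egg extracts recover protein from outside the embryo, so the usual reason for targeting the cell does not apply.

Each clutch will be divided among all six combinations and an uninjected control. Plasmid groups will receive 2–4 nL containing 10 ng/µL DNA and 100 ng/µL Ac mRNA at the one-cell stage. Following a day at 28°C, fluorescent eggs will be lysed whole at 40 per 50 µL.

The deciding quantity will be:

Yield per injected egg = activity per positive egg × survival fraction × positive fraction among survivors.

Percent fluorescence alone will not determine rank, since it stays high even when yield is poor.

We expect to adopt ef1αA in yolk, with about 3.5 times its cytoplasmic activity, or about threefold after the additional deaths. That expectation has a narrow evidence base, so we will confirm it across independent clutches of our strain before production.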